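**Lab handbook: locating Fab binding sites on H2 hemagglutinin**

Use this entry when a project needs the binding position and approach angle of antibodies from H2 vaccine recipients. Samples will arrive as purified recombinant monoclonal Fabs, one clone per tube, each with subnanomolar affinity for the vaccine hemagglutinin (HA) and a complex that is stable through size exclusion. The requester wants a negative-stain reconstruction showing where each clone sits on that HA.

Map each Fab on the vaccine H2 alone, using the standard procedure.

A second antigen is called for when polyclonal serum is used to list the sites a vaccine boosted. In that setting, Fabs can newly appear on H1 and go undetected at the matching H2 site, though the evidence amounts to one epitope in one donor. Weak binding might let those Fabs fall off, or they might be too near the detection limit to appear reliably. Neither applies to these samples. Each clone stays bound to H2 and is supplied pure, so it can saturate its site without competitors.

1. Mix one Fab with 10 μg of H2 HA at about a threefold molar excess over HA protomers. The excess fills the available sites, so that most particles carry useful information.
2. Incubate for about an hour at room temperature. A concentrated, tightly binding monoclonal Fab does not need the overnight incubation used for serum digests.
3. Purify by size exclusion and collect the complex peak. This removes free Fab, which would crowd the background, and separates out aggregates.
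4. Apply the complex to glow-discharged carbon grids at about 20 μg/mL. This generally spaces the particles well enough to pick them individually.
5. Stain with 2% uranyl formate. Its fine grain gives the contrast needed to distinguish Fab from HA.
6. Collect micrographs, pick particles and classify in 2D. This discards debris and damaged trimers before reconstruction.
7. Classify and refine in 3D, then dock HA and Fab models into the density. The fit gives the approximate footprint and approach angle.

Deliver one H2 reconstruction per clone, and report the occupied site as that antibody's binding site.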